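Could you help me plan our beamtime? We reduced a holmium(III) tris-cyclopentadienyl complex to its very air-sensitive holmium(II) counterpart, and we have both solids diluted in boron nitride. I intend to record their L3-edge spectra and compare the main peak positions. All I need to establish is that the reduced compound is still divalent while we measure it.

Base your decision on the rising edge. Your Ho(II) gains a diffuse 5d electron, which lowers the main peak by only about 0.5 eV, so even intact material looks oxidized.

1. Prepare a 1:1 mixture too. Measure all three identically with a simultaneous calibration foil, an unfocused beam and vacuum, at 100 K or below.
2. Normalize and compute d²μ/dE² on one grid. Apply the same smoothing throughout, using the lightest that makes the precursor's faint shoulder reproducible.
3. Find that shoulder as an extra minimum 2–3 eV below the precursor's peak, near 8073 eV. It is separate from the peak's own minimum near 8076 eV.
4. Call the sample predominantly divalent if it lacks this minimum while the precursor and mixture show it at comparable noise. A weakened minimum indicates Ho(III), so compare early and late scans.
5. Confirm the small downward peak shift, then admit air and check that it reverses. The shoulder may not return, since decomposition products can differ from the precursor.

This check is qualitative and has no established detection limit.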